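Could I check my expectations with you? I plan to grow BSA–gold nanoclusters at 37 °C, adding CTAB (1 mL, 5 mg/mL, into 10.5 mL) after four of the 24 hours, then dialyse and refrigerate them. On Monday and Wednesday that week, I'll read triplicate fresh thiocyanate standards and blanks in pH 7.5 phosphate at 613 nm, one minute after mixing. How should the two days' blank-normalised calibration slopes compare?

The emission at 613 nm comes from gold clusters inside albumin, and its intensity depends on their surroundings and aggregation state. Thiocyanate is detected through its disturbance of the CTAB–albumin assembly. Anything else that loosens or tightens that assembly, or degrades the clusters, could therefore imitate or hide a response.

The main candidate is ageing of the stock. However, growth is essentially complete after 24 hours, dialysis removes the alkali and free reagents that drive further change, and albumin-protected clusters generally keep for weeks in the cold. A uniform change in brightness would also cancel on division by the same day's blank. To alter the normalised slope, storage would have to change the responsive fraction of the probe appreciably, which is unlikely in two refrigerated days. Drift within a reading has only one minute to act and is shared by identically timed blanks. Without any true thiocyanate response, the standards would simply scatter around the blank, since stock ageing cannot produce a dependence on concentration unless the samples are read in order during a rapid drift.

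Cold storage raises a second possibility, because CTAB can crystallise below about 25 °C. Its concentration in the synthesis is only about 0.43 mg/mL, or 1.2 mM, and much of that will bind to albumin or leave during dialysis. Little free surfactant should remain to crystallise. Some settling of aggregates is more plausible, but gentle mixing reverses it.

The Monday and Wednesday slopes should therefore agree within ordinary assay scatter, roughly 5–10%, with no systematic rise or fall expected. The stock should be resuspended and brought to the same temperature on both days, with the one-minute timing kept consistent. Raw blank intensities may differ slightly without affecting that agreement.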